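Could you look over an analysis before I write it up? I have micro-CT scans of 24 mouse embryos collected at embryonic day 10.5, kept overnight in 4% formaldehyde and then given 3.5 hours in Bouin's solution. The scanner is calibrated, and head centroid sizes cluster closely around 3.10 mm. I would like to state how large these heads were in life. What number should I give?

The usual move is to allow 10–20% for shrinkage, but that is too little here. Bouin's can take roughly a quarter off the linear size of these heads, and neither scanner calibration nor close clustering reveals a loss they all share.

Divide by the fraction retained, using 0.735 until you have your own value: 3.10 / 0.735 is about 4.2 mm. Report that estimate with the measured size and the factor. Adding back the percentage lost would undercorrect, and you need no cube root because centroid size is already linear.

The factor rests on limited two-dimensional evidence, so you are assuming similar shrinkage along every axis. Results also differ between labs. If you can get another litter, photograph the embryos submerged in the same pose when fresh, fixed and scanned, then divide each mean centroid size by the fresh mean.

For future collections, formaldehyde–glutaraldehyde mixtures generally lose under a tenth. Check shape separately, though, because a head can keep its size and still deform when scanned in air.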